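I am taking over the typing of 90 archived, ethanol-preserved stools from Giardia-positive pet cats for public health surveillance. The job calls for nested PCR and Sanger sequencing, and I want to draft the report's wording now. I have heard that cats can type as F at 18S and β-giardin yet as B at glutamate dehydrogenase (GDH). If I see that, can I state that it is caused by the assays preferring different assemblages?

I can call that the probable cause, but no more, as random amplification from very little template could produce the same pattern. What I can state outright is that cats with two clean F results can give B at GDH, and that adding GDH increases B detections. Whether such a cat holds separate assemblages or recombinant parasites is something these reads won't settle.

The essential thing, then, is to book all three loci for all 90 stools, with no early exit when two agree.

I'll do 18S first, after confirming that my fragment takes in the 5′ positions that separate F from the others. It should amplify from most samples, though it can miss about half of the detectable B. Next come β-giardin, which can miss some three-quarters of A and B, and GDH. I should expect about four-fifths of the GDH reactions to fail, and I mustn't abandon it on that account.

For scoring, I'll choose to log every assemblage from any locus. Conflicting samples get repeated next to blanks, since I need to check that a lone B isn't contamination.

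I also need to know what my negatives are worth. I'll put pure B DNA, and B mixed with F at a range of ratios and dilutions, into faecal extract and run replicates of each assay with blanks. Steady recovery lets me say "no B detected" down to the tested ratio. If an assay keeps losing B, I'll try a different one, and if the losses are scattered, I'll try extra replicates. Until then those samples stay undetermined.

The report will give a minimum zoonotic frequency and the loci sequenced per stool, and it will call no cat free of A or B. If the pattern appears, I'll write, "B was detected only at GDH, most likely reflecting differences in assemblage preference among the assays."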